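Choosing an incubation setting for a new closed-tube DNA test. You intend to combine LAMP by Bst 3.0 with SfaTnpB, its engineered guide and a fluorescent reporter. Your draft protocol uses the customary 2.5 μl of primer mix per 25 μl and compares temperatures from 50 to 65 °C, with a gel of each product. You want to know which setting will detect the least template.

Move the scan down about 10 °C and dilute the mix. This enzyme pair detects best at 46–48 °C with reduced primers. With full-strength primers and polymerase, it amplifies well at 54–65 °C but produces no reporter signal, even though SfaTnpB alone works to about 55 °C.

Primers and polymerase together inhibit the nuclease. Additional weakening by heat probably accounts for much of the loss from 60 °C upward. Near 54 °C, surplus amplicon or an unstable nuclease–guide complex might be responsible.

Use 1.0–1.5 μl primer mix and 1 μl Bst 3.0 per 35 μl. Much less primer than that costs signal. Incubate for 40 minutes, then heat to 80 °C for 5 minutes. Include 44 °C in the scan, and run template dilutions beside no-template controls, expecting to reach a few copies per microlitre.

Rank conditions by fluorescence and detection limit, since a cool reaction can glow strongly with no ladder on the gel. Make 48 °C with 1.2 μl primer mix your starting protocol.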